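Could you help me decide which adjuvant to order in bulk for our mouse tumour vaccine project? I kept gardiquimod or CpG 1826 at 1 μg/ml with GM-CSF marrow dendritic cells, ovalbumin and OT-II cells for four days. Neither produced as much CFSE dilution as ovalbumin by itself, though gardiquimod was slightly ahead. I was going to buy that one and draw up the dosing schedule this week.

Hold the order, because both agonists probably suppressed your T cells through nitric oxide plus prostaglandin E2. Repeat with solvent, 40 μM L-NMMA, 10 μM indomethacin, and both, starting at plating. L-NMMA achieves little unless cyclooxygenase is blocked too. Normalise to ovalbumin alone within each arm.

Do not simply buy the winner after rescue. The candidate with less suppression, nitrite and prostaglandin E2 in solvent wells may expand T cells better in animals. That association is tentative, so compare both in mice around day eleven, without inhibitors, before purchasing.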